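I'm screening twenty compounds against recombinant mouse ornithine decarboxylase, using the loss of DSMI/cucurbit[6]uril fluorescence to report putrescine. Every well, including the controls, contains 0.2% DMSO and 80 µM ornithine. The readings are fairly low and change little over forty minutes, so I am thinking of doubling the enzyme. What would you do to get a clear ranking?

Reduce the DMSO first. It displaces DSMI from cucurbit[6]uril just as putrescine does. Half the signal disappears at around 0.056%, and your wells probably retain only a fifth. Neither extra enzyme nor equal solvent in the controls brings that back.

Aim for 0.005% or less during reading. Make stocks in water where possible. For the remaining compounds, incubate without reporter, dilute timed aliquots at least 40-fold into it and read promptly. Use matched putrescine standards to confirm sensitivity. Since the limit is provisional, check that enzyme-free vehicle wells nearly match solvent-free wells in brightness and putrescine response.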